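To learn whether a mutation stops a lamin from assembling, cell biologists look for the protein at the edge of the nucleus, where its meshwork forms. Yet a fatty attachment can tether it to the membrane there regardless. A faulty mutant may look normal until that tether is removed.

Microbiologists seek the targets of DsbA, an enzyme that makes disulfide bonds, by deleting it and seeing which proteins lose theirs. In shaken flasks some gain the bonds anyway, probably by air oxidation, and are overlooked. Filled, sealed tubes expose them.

Each method inspects an end state to which two paths lead, and becomes informative once the spare path is restricted.

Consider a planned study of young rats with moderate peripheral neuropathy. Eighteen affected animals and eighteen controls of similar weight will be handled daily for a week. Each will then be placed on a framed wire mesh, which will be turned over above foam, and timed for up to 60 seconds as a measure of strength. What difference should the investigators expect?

Remaining on the mesh is the end state here, and muscular grip is the path of interest. The spare path, like the tether or the oxygen, would be support that costs little effort. Impaired mice can equal healthy ones on a grid, probably because they stop moving, use their hind paws as hooks and wrap their tails. Rats are heavier and may gain less from this, but the investigators should be prepared for little or no difference even with substantial weakness.

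To find out, they should film the mesh test, scoring time in motion, hooking and tail use. They should also give three 60-second trials on a single rod that requires lifting the hindquarters and travelling. The 3 mm mouse rod may need resizing, so that practised controls succeed but cannot walk on it. Reaching a post counts as success. Altered posture on the mesh together with early falls from the rod would indicate impairment that mesh times conceal.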